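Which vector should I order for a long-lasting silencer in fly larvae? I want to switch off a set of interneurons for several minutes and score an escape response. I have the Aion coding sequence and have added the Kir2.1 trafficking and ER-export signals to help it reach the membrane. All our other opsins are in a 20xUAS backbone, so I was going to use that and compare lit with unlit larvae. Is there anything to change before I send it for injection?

Use a 5xUAS backbone such as pUAST-attB. With those signals, Aion at 20xUAS can impair behavior before you activate it, while 5xUAS can supply enough for silencing. Your planned comparison would miss the damage, because already impaired larvae can still get significantly worse in light. The attP2 landing site is a workable choice.

When the line arrives, first compare unlit, retinal-fed larvae carrying driver and opsin with driver-only and effector-only controls. If they differ, exclude stray light, which this slow channel integrates over minutes, then close it with 595 nm light and retest. If the deficit remains, lower expression.

Next, score escape before opening, after about 5 seconds of 460 nm light at 8 mW/cm², and after closing. Keep the lowest expression that gives a normal baseline, adequate inhibition and recovery.

Support for 5xUAS comes from Aion in one neuron type, so run these checks with your own driver. Other opsins need not follow suit. For the potassium channelrhodopsin KCR1, even with the same signals, start with the validated 20xUAS lines.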